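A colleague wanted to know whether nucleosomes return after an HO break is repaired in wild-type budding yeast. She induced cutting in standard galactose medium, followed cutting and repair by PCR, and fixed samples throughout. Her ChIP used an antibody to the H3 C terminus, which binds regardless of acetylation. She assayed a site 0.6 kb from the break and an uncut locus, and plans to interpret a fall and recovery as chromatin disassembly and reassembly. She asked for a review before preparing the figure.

Her design answers her question. The concern that comes to mind with this system applies when H3K56ac is used to detect newly deposited histones. Sirtuins appear to take that mark off so soon after deposition that its level per H3 hardly changes, even while the checkpoint is active. Such experiments need a parallel culture with 25 mM nicotinamide to reveal a short-lived rise.

Her antibody, however, recognizes H3 whether or not it is acetylated. Removing an acetyl group leaves the histone on the DNA and the epitope intact, so it cannot hide the recovery she is measuring. She has no reason to repeat the cultures with an inhibitor and should proceed with the ordinary analysis.

1. Quantify cutting and repair product at every time point. Inefficient cutting would dilute any change with signal from intact chromosomes.
2. Calculate H3 IP/input for both loci, using the input from the same sample. This matters because resection and repair change how much DNA is available near the break.
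3. Inspect the uncut locus for stability, then divide the break value by it to correct for differences in precipitation efficiency.
4. Express the result relative to the sample taken before induction, so that starting occupancy equals one.
5. Plot occupancy and repair on the same time axis, showing the variation among independent cultures.
6. Interpret a decline after cutting as histone loss, and a return that accompanies or follows repair as reassembly. If H3 remains low after repair is complete, report that reassembly was delayed or incomplete over the period sampled.

The legend should describe the measurement as H3 occupancy, since the antibody does not distinguish new histones from recycled ones. She asked only whether nucleosomes return, and the samples she already has are suitable for that.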